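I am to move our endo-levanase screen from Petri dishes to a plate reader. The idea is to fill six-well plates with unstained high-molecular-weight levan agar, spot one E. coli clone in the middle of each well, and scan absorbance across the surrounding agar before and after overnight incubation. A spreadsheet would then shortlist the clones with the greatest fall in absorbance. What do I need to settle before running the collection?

The direction of the change matters most. Sorting for a fall assumes that activity always makes agar more transparent. Yet BL21(DE3) expressing BT1760 without its signal peptide can turn agar with roughly 5 MDa levan turbid, and that turbid zone holds fructo-oligosaccharides. A clone like that could land at the very bottom of my spreadsheet.

I should therefore flag rises as well as falls against empty-vector wells. I also need the individual scan positions. Concentrated purified enzyme gives a clear middle and a turbid border, which might cancel in a well average.

Our enzymes and format differ from that known case, so I'll start with a pilot. It needs an enzyme dilution series, buffer, heat-inactivated enzyme, and expressing and empty-vector cells, each with and without levan, read over two days. I'll melt plugs from changed, unchanged and control agar and look for oligosaccharide ladders by thin-layer chromatography (TLC).

A rise earns a place in the screen if it requires active enzyme plus levan and coincides with a ladder. A reducing-sugar assay is my fallback. I'll write the spreadsheet to retain changes in both directions and send every shortlisted clone to TLC.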